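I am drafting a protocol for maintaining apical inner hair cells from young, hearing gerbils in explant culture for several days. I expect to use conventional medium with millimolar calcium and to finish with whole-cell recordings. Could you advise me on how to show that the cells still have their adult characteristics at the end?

These cells can survive and carry a large outward current after losing their maturity. In millimolar calcium, which suppresses resting transduction, fast BK current disappears by about day 5 while slow current stays. Test BK directly, 0.7 ms into a step to about −25 mV. Use hyperpolarising steps from −64 mV to seek the immature rectifier I_K1, whose return is less firmly established. Compare both currents with acute tissue and untreated cultures of equal age. Write about 40 µM calcium into your protocol to retain BK longer, and claim maturity only where the acute comparison supports it.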